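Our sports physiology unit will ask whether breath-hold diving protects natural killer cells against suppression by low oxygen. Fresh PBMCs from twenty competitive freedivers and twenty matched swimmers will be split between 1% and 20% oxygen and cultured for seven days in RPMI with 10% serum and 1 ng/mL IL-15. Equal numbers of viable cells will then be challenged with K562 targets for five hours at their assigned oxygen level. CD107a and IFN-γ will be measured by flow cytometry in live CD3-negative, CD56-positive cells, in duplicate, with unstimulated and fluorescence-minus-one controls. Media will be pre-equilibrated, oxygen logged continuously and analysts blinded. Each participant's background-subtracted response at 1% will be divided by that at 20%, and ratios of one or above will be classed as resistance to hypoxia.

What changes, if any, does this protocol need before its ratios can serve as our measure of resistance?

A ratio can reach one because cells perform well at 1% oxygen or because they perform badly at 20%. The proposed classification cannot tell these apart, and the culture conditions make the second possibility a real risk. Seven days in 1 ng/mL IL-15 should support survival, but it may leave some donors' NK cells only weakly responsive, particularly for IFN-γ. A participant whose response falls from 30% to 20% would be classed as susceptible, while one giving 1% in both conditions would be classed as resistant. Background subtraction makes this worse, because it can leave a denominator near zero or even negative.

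Showing the absolute responses will expose such tiny denominators. It will not help if the week removes the very suppression we want to measure, so does the gap between the cultures last that long?

For these markers it tends to close. This has been observed experimentally and one would not guess it, but hypoxic PBMCs that respond poorly to K562 on day 3 show roughly normal degranulation by day 7, and can exceed their controls in IFN-γ. Their killing is still impaired. Cells at 20% proliferate in IL-15 and make less cytokine as they divide, which probably explains the IFN-γ result, though it explains degranulation less well. Ratios of one or above could thus be the ordinary outcome, and a group difference might reflect how readily the controls divide.

The protocol should use a day 3 challenge as its primary measure, with ratios analysed continuously. That timing rests on limited evidence, so test a few swimmers on both days beforehand and confirm that suppression is clear at the earlier harvest.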